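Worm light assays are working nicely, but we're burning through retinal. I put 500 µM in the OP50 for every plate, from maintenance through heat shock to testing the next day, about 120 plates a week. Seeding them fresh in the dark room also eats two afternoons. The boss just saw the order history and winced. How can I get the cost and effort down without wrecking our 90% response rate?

Use retinal only on the plates that worms occupy from heat shock to testing. Those matter because free retinal seems to run out within hours, before induced opsin has built up. Overnight feeding is normally enough, so maintenance plates can be plain OP50.

1. Make that change first, keeping 500 µM, since it should give most of the saving.
2. Compare 500, 250 and 100 µM against your current routine, with about 30 worms each on two days. Keep the lowest dose that holds 90%, as 100 µM often suffices.
3. Seed one batch weekly, dry it overnight in the dark and store it in foil at 4°C for up to a week. Brief handling in dim room light is fine.
4. Store 100 mM stock in ethanol as small, dark aliquots at −20°C.

If responses slip, retest after at least 3 hours on fresh 500 µM plates. That suffices for Arch, though other opsins may differ. If they recover, use fresher or stronger plates after heat shock.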